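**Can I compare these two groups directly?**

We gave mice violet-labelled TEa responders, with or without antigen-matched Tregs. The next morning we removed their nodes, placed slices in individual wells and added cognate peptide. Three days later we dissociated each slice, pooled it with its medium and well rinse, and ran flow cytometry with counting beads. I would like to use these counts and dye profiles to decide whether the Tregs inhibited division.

**Best answer**

Yes. A single node sample can mislead in a living mouse, where divided responders leave for other organs and specific Tregs appear to hold them back. That calls for sampling several sites on consecutive days. Your responders met antigen in a well, and you collected the medium and rinse, so even cells that crawled out were included.

Gate out Tregs and compare live responder counts and dye dilution as usual, allowing for slice size and treating mice as replicates. Fewer cells and less dilution, with similar viability, support inhibition.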